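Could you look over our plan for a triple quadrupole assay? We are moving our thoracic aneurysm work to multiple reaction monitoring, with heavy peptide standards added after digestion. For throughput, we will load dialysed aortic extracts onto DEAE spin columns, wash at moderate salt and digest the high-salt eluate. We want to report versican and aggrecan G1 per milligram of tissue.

Your G1 transitions record peptides from both glycosaminoglycan-bearing molecules and cleaved fragments without chains. The wash removes the latter, and standards added afterwards cannot correct that. With overall proteoglycan enrichment only around threefold, expect less G1 signal from the eluate than from the column input.

Build the G1 assay on the input. Monitor G3 separately, because it tends to rise in the eluate and averaging domains can disguise both changes. Losses for individual peptides are not established, so first compare input and eluate from several patients at matched peptide loads.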